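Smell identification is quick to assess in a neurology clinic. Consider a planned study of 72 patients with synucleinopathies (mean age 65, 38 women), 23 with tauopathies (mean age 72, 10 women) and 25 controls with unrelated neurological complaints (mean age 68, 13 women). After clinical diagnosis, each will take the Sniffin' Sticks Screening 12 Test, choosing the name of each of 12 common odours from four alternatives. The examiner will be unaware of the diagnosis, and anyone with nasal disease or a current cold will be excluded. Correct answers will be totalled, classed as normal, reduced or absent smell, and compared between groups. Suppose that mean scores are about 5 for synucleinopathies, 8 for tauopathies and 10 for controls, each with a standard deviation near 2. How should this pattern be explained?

I'll first set the gaps against the noise. The three-point difference between synucleinopathies and tauopathies has a standard error near 0.5, and the two-point difference between tauopathies and controls has one near 0.6. Both are substantial.

Could age and sex explain them? I'd roughly allow half a point to one point of decline per decade, and about half a point in women's favour. The synucleinopathy group is youngest, so age works against its deficit. The tauopathy group is four years older than controls, worth perhaps 0.2 to 0.4 points. Proportions of women differ by under ten percentage points, worth about 0.05. Neither approaches the observed gaps.

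The scale also has a floor, since guessing yields three correct answers. Scores of 5, 8 and 10 correspond to roughly three, seven and nine odours actually recognised. That floor compresses severe loss but cannot create the ordering. Cognitive or language impairment could cost some points, particularly in tauopathies, although supplied alternatives reduce the naming demand. It would have to be much worse in synucleinopathies to explain their extra three-point deficit, and nothing suggests that.

I would read this as a real, disease-associated impairment of smell identification, marked in synucleinopathies and milder in tauopathies. It fits the early involvement of the olfactory bulb and related regions by alpha-synuclein pathology, although scores alone cannot prove that mechanism. Adjusting for age and sex should slightly widen the gap between the disease groups. Individual scores will overlap, so the test can support a diagnosis without settling it.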